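Does an orderly result prove that a specimen is well preserved? In resin-embedded muscle, X-ray peaks from the filament lattice keep their relative strengths even though the lattice has shrunk. Collagen peaks can be missing altogether, through an unknown mechanism. Processed material can therefore look coherent while misreporting its original geometry.

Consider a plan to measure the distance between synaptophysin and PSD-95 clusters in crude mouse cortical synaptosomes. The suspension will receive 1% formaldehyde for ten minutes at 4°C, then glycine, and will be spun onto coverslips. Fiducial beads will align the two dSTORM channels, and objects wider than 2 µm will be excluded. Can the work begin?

The distance between markers, like the lattice spacing, is seen only after chemistry has had a chance to change it. Two unrelated particles stuck together would pass the size cutoff and contribute a believable distance belonging to no synapse.

In the muscle the trouble arises after fixation, whereas here the fixative must go. Cold, brief, quenched formaldehyde still clumps suspended synaptosomes, probably through lingering reactivity. Use the crosslinker EGS in PBS, at 2–2.5 mM for ten minutes, and stop it with 50 mM glycine. Omit the spin, since an hour on positively charged glass secures these negative particles. Pelleting and delay also aggregate unfixed material, so minimise both, and inspect a mixture of separately dyed aliquots for two-colour particles before accepting the distances.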